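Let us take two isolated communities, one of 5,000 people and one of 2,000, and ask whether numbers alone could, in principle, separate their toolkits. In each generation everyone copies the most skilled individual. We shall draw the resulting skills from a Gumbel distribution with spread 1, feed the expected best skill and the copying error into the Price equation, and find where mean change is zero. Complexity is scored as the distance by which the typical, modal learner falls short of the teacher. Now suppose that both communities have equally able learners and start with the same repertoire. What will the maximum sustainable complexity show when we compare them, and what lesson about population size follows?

I start with the teacher's skill, z, and follow it into the next generation. Learners are drawn from a Gumbel distribution with mode z − α, where α is the complexity score. With spread 1, their mean lies about 0.577 above that mode, so the average copying error is −α + 0.577. The expected best of N learners lies ln N above their mean. Only that person is copied, and everyone else's skill is discarded. The Price equation therefore gives a mean change of ln N − α + 0.577, which is zero at α = ln N + 0.577.

Could I have lost something between mode and mean? Confusing them would shift each threshold by 0.577, but complexity is explicitly defined from the mode, and the constant cancels in the difference anyway.

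I also wonder whether everyone could really find and copy the best individual. If both communities learned within equally small, closed circles, the advantage could vanish. Here, though, universal access is stipulated and the question is one of principle, so that only limits application to real societies.

I get a maximum sustainable complexity of about 9.09 for 5,000 people and 8.18 for 2,000. The gap is ln 2.5, or about 0.92, roughly 11% on this scale. Skills with complexity between those thresholds are maintained or improved in the larger community but deteriorate, on average, in the smaller. Numbers alone can thus separate the toolkits of equally able people, because more learners yield a better best teacher. The returns are logarithmic, with each doubling adding about 0.69.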